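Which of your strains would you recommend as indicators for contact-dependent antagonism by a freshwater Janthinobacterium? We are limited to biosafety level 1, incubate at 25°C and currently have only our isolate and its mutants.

Start with Escherichia coli K-12, such as MG1655. It is biosafety level 1, grows at 25°C, is susceptible to many contact-dependent attacks and has no type VI system to retaliate with. Add Bacillus subtilis 168 for a Gram-positive comparison and Pseudomonas putida KT2440 as a tougher competitor, bearing in mind that it can fight back. A second Janthinobacterium, such as the J. lividum type strain, is worthwhile because receptor-dependent systems often affect only close relatives. Confirm availability and local biosafety classification when ordering.

You will need a selectable indicator, so check your isolate's antibiotic resistances before choosing a marker. Mix washed cultures at an OD600 of 1, using attacker-to-indicator ratios of 1:1 and 10:1. Spot 10 µl on dry R2A or low-salt LB agar, then count survivors after four and 24 hours. Include the indicator alone and a secretion-defective attacker, if your mutants include one.

Janthinobacterium often makes violacein and other inhibitors, which particularly affect Gram-positive bacteria, so also run the pair separated by a 0.2 µm membrane. Killing that disappears on separation supports contact dependence. Incubating the E. coli recovery plates at 37°C is a useful shortcut, since many Janthinobacterium isolates cannot grow at that temperature.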